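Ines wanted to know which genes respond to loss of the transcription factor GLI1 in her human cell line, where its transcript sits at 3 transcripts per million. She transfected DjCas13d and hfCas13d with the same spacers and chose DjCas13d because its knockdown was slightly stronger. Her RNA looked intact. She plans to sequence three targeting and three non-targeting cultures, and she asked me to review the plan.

Her choice is reasonable. Target binding activates Cas13d to cut bystander RNAs, so against an abundant transcript DjCas13d can shift hundreds of genes while rRNA looks intact. In that case, hfCas13d would be worth a small loss of knockdown. Her target, at 3 transcripts per million, offers very little RNA to activate the enzyme, and either variant is acceptable for such weak expression. She should keep DjCas13d and sequence as planned. Results with these enzymes vary between labs, so she should check her main hits by an independent knockdown, as she normally would.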